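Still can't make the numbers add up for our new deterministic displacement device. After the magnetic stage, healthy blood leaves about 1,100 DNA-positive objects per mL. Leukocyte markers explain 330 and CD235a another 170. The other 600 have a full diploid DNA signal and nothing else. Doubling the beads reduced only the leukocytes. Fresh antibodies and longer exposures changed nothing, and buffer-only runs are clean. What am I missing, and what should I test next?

I suspect you're counting bare nuclei, which can be the largest class of background after size sorting and depletion. They sort with nucleated cells and keep a full diploid genome but lose the surface that both beads and antibodies recognize, which explains why neither change helped. Clean blanks show that they depend on the blood. One possible source is leukocytes rupturing in the array or downstream, and 600 per mL requires only about one in ten thousand to break.

First, add fluorescent concanavalin A, which binds nuclear envelope glycans, and CD41 to your panel. The lectin also binds cell surfaces, so titrate it on intact cells and isolated nuclei, and stain before fixing. Score lectin-positive, lineage-negative objects as bare nuclei. Continuous CD41 marks the occasional megakaryocyte, while dots are attached platelets. This should close most of your gap.

To check, examine unfixed product at 40x in phase contrast with Hoechst, about 1 µM calcein AM and 1 µg/mL propidium iodide. Stain for 20 minutes and let it settle without spinning. Bare nuclei will have no cytoplasmic rim, lack calcein and take up propidium iodide. Dead whole cells keep a rim, while live ones turn green. Confirm on a fixed aliquot by looking for a lamin B1 ring without surrounding phalloidin staining. Detergent-stripped leukocytes make a handy positive control.

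Next, find where they arise. Split one fresh draw between your usual flow rate, half that rate, and a gentle density separation that bypasses the device. Count before and after the magnet, per mL of input blood, and track recovery, since the methods may collect nuclei differently. A count that rises with flow implicates the array, so lower the pressure and inspect for partial clogs, rough posts and tight outlets. A jump after depletion calls for gentler mixing and pipetting. Similar counts throughout suggest the draw, shared handling or nuclei already in the blood.

If the objects turn out to have cytoplasm, consider leukocytes with weak or bead-masked antigens first, then progenitors. Try a noncompeting CD45 clone, plus CD16, CD66b, CD34 and CD71 if they aren't in your panel, with Wright-Giemsa morphology as the fallback.

If nuclei persist and interfere downstream, try DNase I at 100 U/mL for 15 minutes on washed, unfixed product in EDTA-free buffer with magnesium and calcium, checking target recovery. For counting alone, simply give them their own category.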